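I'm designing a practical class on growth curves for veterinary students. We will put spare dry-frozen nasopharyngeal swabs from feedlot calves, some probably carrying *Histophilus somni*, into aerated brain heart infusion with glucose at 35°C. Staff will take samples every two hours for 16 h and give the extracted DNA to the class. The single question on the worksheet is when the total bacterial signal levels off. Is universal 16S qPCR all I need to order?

Order the 16S assay alone, because it measures exactly what the worksheet asks about.

Species-specific assays become necessary when someone uses the total curve to decide when to harvest a particular organism. In these enrichments, *H. somni* DNA can go on rising to a peak near 14 h although total 16S is level from 10 h, so stopping at the plateau costs sequencing depth for that species. Your students are only locating the plateau itself. The total already includes the contribution from *H. somni*, and its later peak does not alter their answer.

Have staff pellet 1 mL at each time point, starting at 0 h, and extract every pellet into the same volume. Students should load equal volumes of extract, diluted into the assay's range, alongside standards and a no-template control. Equalising DNA mass would obscure the growth they are trying to see. They can then plot log copies per mL against time and mark where successive points stop increasing.

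Run the practical with universal 16S qPCR as designed.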